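Clearing is meant to make a rice leaf transparent, so that fluorescent cells inside can be counted. I read that it can also erase their signal, possibly because fixative penetrates poorly, and positive cells then pass for negative. What I take from this is that preparation can remove something the living sample had.

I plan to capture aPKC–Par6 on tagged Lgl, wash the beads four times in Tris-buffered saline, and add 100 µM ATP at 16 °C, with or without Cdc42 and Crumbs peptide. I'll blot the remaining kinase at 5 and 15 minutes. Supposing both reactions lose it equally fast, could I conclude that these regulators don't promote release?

My complex is also processed before I see it, and anything poorly secured may go. Washing corresponds to clearing, and the vulnerable item is probably ADP left from the kinase's first phosphorylation. Unlike a dimmed leaf, though, my sample would give a stronger response. The regulators appear to hasten ADP's slow departure, and isolated complexes mostly behave as if it has already left. ATP alone frees about 80% within minutes, so matching curves couldn't show that the regulators are idle.

I need to restore the stalled state first. I'll preload with 10 µM ADP and 10 mM MgCl2, trying 15 minutes and leaving it in. Then I'll add regulators, immediately followed by 100 µM ATP, and sample from 2.5 to 15 minutes at 16 °C. I'll interpret the comparison only if preloading strongly suppresses release by ATP alone.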